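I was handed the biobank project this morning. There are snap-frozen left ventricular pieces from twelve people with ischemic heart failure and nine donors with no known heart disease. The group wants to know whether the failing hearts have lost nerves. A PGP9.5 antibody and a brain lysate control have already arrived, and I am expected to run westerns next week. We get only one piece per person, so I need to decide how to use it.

Most people would grind up every piece and compare bands. But that would destroy the information I need, which is where the protein sits. PGP9.5 is UCHL1, and cardiomyocytes express it. In mice, they provide about three quarters of the baseline amount as well as the extra that appears after infarction. Human myocytes near infarcts express it too. Nerve loss could be completely hidden, and even the donor bands cannot be read as innervation. Brain lysate settles none of this.

I don't know the human baseline share, and I would need denervated tissue to estimate it.

So I will reserve tissue for the cryostat first and post-fix a test section to see whether fibers are intact. Then I'll combine PGP9.5 with troponin T and tyrosine hydroxylase, using comparable sites, depths and orientations. With thresholds set against each group's myocytes, I'll trace only fibers outside the muscle cells and check them against tyrosine hydroxylase. Each person gets one mean ratio of fiber area to myocardial area, scaled to the donor average. I also need cell sizes, since enlarged myocytes alone would make nerves look sparser.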